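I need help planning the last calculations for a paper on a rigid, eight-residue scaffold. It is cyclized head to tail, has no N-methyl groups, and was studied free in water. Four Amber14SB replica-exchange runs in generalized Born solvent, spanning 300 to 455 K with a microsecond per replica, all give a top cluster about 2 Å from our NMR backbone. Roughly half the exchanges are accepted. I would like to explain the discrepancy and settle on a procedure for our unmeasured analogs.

Most people would switch to explicit water first. That can cost up to a hundredfold more, and your results do not yet point to the solvent. Leaving a ring conformation can require neighboring ψ angles to flip together. All four runs may fail at that barrier, however readily they swap temperatures.

Diagnose the cluster first.

1. Identify the φ, ψ and ω angles that differ from the NMR structure, and plot them along each continuous replica. Absent or one-way changes mean that the populations have not equilibrated.
2. Extend the ladder upward until those angles cross repeatedly, keeping the force field and solvent. This is the most informative test, because a falling population at 300 K implicates trapping.
3. Try simulated tempering with the original parameters. Separately, put Amber96 ψ parameters into Amber14SB as a diagnostic.

Fault the model only if the cluster remains dominant despite reversible crossings. Detailed evidence for this trap is thin, so call it likely but unconfirmed until you have tested it.

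For the analogs, combine protocols, because their wrong clusters tend to differ while the native one reappears.

1. Run Amber96 and Amber14SB in generalized Born solvent, each by replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K).
2. Remove the first 10% and retain the 300 K frames.
3. Using a common reference, compare each RMSD histogram P with the mean Q, within and between protocols. Calculate JSD = ½KL(P‖M) + ½KL(Q‖M), where M = (P+Q)/2 and KL is relative entropy. Values under 0.05 indicate agreement. Also inspect F = −kT ln(density) over RMSD and radius of gyration.
4. Merge equal frame counts from each protocol and align the backbones.
5. Retain the coordinate principal components explaining 80% of the variance, cluster with HDBSCAN, and take the largest cluster's centroid.

This mainly guards against an unlucky protocol and can still fail, so try it on your measured scaffold first. The merged populations are not equilibrium probabilities.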